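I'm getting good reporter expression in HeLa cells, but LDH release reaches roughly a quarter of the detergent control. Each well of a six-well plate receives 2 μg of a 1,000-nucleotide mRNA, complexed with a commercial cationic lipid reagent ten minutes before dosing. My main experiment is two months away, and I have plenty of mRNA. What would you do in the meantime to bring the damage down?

Run an ordinary dose and reagent titration, and continue making the complexes just before use.

Preparing a batch well ahead can help when the carrier is an amphipathic peptide such as WRAP5. High doses of those particles can become gentler over a month at 4 °C, possibly because less peptide remains free. Your carrier is a lipid, so that behavior gives you no reason to store your complexes, and holding them beyond the manufacturer's limit may cost activity.

Set up 0.5, 1 and 2 μg of mRNA per well, each at the low and high ends of the recommended reagent ratio. Keep cell density and complexing time constant, and include reagent-only, untreated and fully lysed wells. Follow the supplier's advice on serum and medium changes.

Read expression and LDH the following day. Subtract the untreated LDH signal from both the sample and the lysed control, divide the first difference by the second, and multiply by 100. Take forward the least damaging condition that makes enough protein, after confirming it on another day.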